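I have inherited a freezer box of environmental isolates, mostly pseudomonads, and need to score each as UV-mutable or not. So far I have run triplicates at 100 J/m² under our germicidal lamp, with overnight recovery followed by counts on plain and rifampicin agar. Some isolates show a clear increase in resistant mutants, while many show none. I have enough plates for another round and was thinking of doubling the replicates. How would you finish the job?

Spend those plates on lower doses, beginning with the negatives. An isolate that looks unresponsive at 100 J/m² can show anything from severalfold to tens-of-fold induction after a much gentler exposure. The likely reason is that heavy killing removes mutants, and the survivors then refill the culture so that nothing looks wrong. Extra replicates would only repeat that error.

1. Grow independent cultures to mid-exponential phase and split each into portions for 0, 2, 5, 10, 20 and 100 J/m². Include the UV-sensitive isolates, which may still carry several Pol V operons.
2. Use the same medium, cell density and liquid depth throughout, since each affects how much light reaches the cells.
3. Treat control strains with and without Pol V at every dose. Modest induction is possible without it, and a hardy positive control cannot show that a dose suits your isolates.
4. Take viable counts from the suspensions immediately after exposure. Survival is the exposed count divided by the unexposed count. Figures from cells irradiated on agar may not apply.
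5. Let the cultures recover overnight in the dark, then count resistant and total viable cells. Their ratio is the mutant frequency.
6. For each dose, divide the median frequency by the unirradiated median to obtain induction. Apply a rank-based test and correct for multiple comparisons.
7. Go below 2 J/m² if that dose gives the largest response or still kills most cells. If no dose kills, inspect the lamp and shielding. Very tolerant isolates may need more UV.
8. Report dose, survival and induction together. Use "not detected" only when the series includes low doses with good survival, and mark negatives you have not retested "inconclusive; lower doses not tested".

Your clear positives stand, although they may be underestimates. Naming the polymerase responsible would take genetic work, preferably deletion and complementation. Support for this dose range is narrow and no safe survival cutoff is known, so be guided by each isolate's own curve.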